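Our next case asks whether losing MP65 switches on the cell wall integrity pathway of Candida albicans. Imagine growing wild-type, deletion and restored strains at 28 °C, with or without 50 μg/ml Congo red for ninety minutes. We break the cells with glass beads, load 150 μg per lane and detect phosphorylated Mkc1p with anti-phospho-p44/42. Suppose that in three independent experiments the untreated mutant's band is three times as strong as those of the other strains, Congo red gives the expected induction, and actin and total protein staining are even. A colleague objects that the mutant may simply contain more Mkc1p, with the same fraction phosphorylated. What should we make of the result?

The antibody recognizes Mkc1p only when its activation loop is phosphorylated, so the band measures the amount of activated kinase. Even actin and total protein staining tell us that the lanes are comparable, but not how much Mkc1p each contains. Our colleague is therefore right that we have not measured the fraction phosphorylated.

Would that change our conclusion? For abundance alone to explain the band, the mutant would need three times as much Mkc1p, and the upstream kinases would have to keep three times as many molecules phosphorylated. The cell would still contain three times as much activated kinase, which is what its downstream targets encounter. Nor would extra Mkc1p point away from this pathway, since wall stress in yeasts tends to raise expression of the kinase itself as part of the response. The objection thus concerns how the signal has risen, and either route leaves us with more of it.

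The controls support that reading. Congo red shows that the band responds to wall stress, the increase recurs in three experiments, and restoring MP65 returns it to the wild-type level.

We conclude that losing MP65 raises basal cell wall integrity signalling, as expected of cells with a compromised wall. We report it as a roughly threefold increase in phosphorylated Mkc1p per unit of total protein, present without any added stress.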